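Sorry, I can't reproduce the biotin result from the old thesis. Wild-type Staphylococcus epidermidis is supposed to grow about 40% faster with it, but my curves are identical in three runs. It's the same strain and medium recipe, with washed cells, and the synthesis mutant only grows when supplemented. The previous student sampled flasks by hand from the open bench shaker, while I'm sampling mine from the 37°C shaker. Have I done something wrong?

Nothing here suggests you've done anything wrong. My best bet is that the two experiments ran at different temperatures. An open bench shaker sits at room temperature, often 20 to 25°C. In the related S. aureus, biotin can speed growth at 30°C yet do nothing at 37°C, possibly because adapting the membrane to cooler conditions takes more biotin for fatty acid synthesis. The evidence is mixed and it may not hold for S. epidermidis, so test it in your strain. Your mutant is a good control, since it shows that the supplement works and that the base medium has too little biotin to support growth.

Check the thesis or old notebook for where that shaker stood, as it could have been in a warm room. The control doubling times will help too: if theirs were much longer than yours, cooler cultures are likely.

Then run wild type with and without biotin on both shakers in parallel, using three independent precultures, each washed and split across all four conditions. Match the flasks, fill volume (10 to 20% of capacity) and shaking speed, start at an OD600 of about 0.02, and include the mutant. Keep a thermometer in a flask of water on each shaker, and allow for the bench cultures running into the next day or longer. If the benefit appears only on the bench, repeat in your incubator at that temperature, if it can cool, to confirm the cause.

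Aeration is the next candidate, because shakers with different orbits mix differently at the same speed. Suspect it if the effect stays with the bench shaker once temperatures match. After that, consider the inoculum and analysis. Cells precultured with biotin carry stores that washing won't remove, so dilute yours more heavily or give them a passage without it. Also refit the old data over the exponential phase if you can, since a shorter lag can pass for faster growth. Look for clumps as well, which distort OD readings in this species.

If neither shaker shows an effect, try 30°C. If that shows nothing too, take the comparison to your supervisor and report no detectable benefit in that medium at the temperatures tested. Three consistent runs with a working control are a sound result.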